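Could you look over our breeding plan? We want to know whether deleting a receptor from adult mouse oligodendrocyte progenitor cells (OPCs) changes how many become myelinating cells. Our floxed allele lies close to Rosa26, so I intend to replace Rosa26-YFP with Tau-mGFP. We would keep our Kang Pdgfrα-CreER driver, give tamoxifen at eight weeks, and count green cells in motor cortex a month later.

Change the tracing driver too. Although specific with Rosa26-YFP, Kang can spread Tau-mGFP labeling throughout the brain, obscuring individual cells even after one tamoxifen dose. Evidence is limited, so pilot your cross at days 7 and 30 with vehicle and Cre-negative controls, requiring resolvable cells.

Trace with Rivers Pdgfrα-CreERT2, staining for PDGFRα to distinguish labeled OPCs from their progeny. Rivers recombines only about half of OPCs, which can dilute your phenotype. Confirm using Kang without Tau-mGFP: supply EdU in drinking water (0.2 mg/mL) from day 7 for about 24 days, then compare EdU-positive, CC1-positive cell densities.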